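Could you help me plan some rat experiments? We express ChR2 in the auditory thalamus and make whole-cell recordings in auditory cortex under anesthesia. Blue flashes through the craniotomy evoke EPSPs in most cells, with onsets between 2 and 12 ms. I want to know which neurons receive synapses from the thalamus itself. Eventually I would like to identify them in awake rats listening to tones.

The usual test, borrowed from slices, silences release with about 1 µM tetrodotoxin (TTX) and restores direct responses with 4-aminopyridine (4-AP). On an intact brain, that dose may leave deep neurons firing, and the convulsant 4-AP is normally unnecessary. Under strong light, direct EPSPs survive TTX alone while relayed ones disappear.

First measure onset latencies with 2 ms pulses at about 20 mW in a 400 µm spot. Put 1 mM TTX on the cortex, wait until injected current cannot evoke spikes, and repeat the flashes. Count cells with surviving EPSPs as connected. In a few, confirm that glutamate antagonists abolish the response, and check sections for cortical cell bodies expressing ChR2.

With roughly 15 cells, choose the pre-drug latency that best separates the groups, probably near 5 ms. Use that cutoff without drugs in your awake rats, keeping the illumination identical. If latencies overlap substantially, stay with TTX.

The evidence comes from mouse motor cortex, so try known thalamic recipients first. If their responses vanish, check light and expression before considering 4-AP.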